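There is an ampicillin resistance gene in the chromosome of Bacillus subtilis WB800, left from an old cloning vector and omitted from the usual genotype. Anyone using PCR for that gene to confirm plasmid uptake can get a convincing band from untransformed cells.

I set this beside HepG2, a liver cancer line with barely any message for the chromatin enzyme NSD1. Knocking it down probably gives only noise and off-target changes, which look like findings. In each case, familiarity with a stock substitutes for knowing what it contains.

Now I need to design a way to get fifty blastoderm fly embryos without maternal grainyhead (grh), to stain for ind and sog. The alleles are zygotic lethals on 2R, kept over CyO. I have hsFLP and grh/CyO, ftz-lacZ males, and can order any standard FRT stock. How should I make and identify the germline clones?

My reflex is to order ovoD, which stops nonrecombinant germlines from making eggs. But I'd be assuming that its chromosome supplies working grh, just as one assumes that HepG2 supplies NSD1, and WB800 shows how little a listed genotype guarantees. In fact the common 2R ovoD chromosome is lethal over grh alleles, probably because ovoD landed in grh. Here the cost would be the mothers themselves.

I'll cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males instead, and heat the larvae to 37°C for ninety minutes on each of two consecutive days. Straight-winged virgin daughters go to my males, and I'll hand-pick GFP-negative embryos before fixation. Unshocked mothers should lay essentially only glowing eggs. Finally, ftz-lacZ may be undetectable without maternal grh, so if far fewer than half show stripes, I'll leave zygotic genotype unassigned.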